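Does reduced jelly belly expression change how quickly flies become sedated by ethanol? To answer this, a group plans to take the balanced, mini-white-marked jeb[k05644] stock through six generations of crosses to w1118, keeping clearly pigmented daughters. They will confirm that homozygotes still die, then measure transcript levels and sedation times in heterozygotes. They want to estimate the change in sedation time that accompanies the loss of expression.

That estimate requires retaining the allele. Let A be the intended insertion and B a darker, linked one. Recombination in AB/++ females yields AB, A, B and unmarked chromosomes. Selecting red eyes keeps AB and B while discarding A alone. If both insertions are lethal, lethality distinguishes nothing, and B carriers may also show altered expression. The transposon–gene junction, however, is unique to A. Therefore, breed every shade separately, select by junction PCR, continue until one shade remains, and retest. For jeb[k05644], expect orange to be correct. Other stocks may differ.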